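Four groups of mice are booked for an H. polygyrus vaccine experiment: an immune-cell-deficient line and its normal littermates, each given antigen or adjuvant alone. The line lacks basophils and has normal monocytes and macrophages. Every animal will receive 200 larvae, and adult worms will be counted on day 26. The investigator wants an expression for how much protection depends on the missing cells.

Each count requires a mouse to survive larval emergence on days 7–9. With impaired monocytes or macrophages, intestinal bleeding can remove a group then. This line lacks only basophils, so the ordinary four-group design applies.

If controls average C worms and vaccination leaves a fraction r, the vaccinated mean is V = rC. Protection is therefore 1 − V/C within each genotype. Dependence on basophils appears as r(deficient)/r(normal) exceeding one. Its logarithm is the genotype-by-vaccination interaction in a log-link count model, so test that interaction and report its confidence interval.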